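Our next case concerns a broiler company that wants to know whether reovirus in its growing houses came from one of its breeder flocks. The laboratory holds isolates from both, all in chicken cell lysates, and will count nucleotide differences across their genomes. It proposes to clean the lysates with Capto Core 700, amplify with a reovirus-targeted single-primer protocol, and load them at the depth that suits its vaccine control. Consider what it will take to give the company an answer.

You can count differences only where both genomes have been read. With this preparation, expect farm isolates to give around 1–5% viral reads, even while the culture-adapted control looks splendid. The resulting gaps can make distinct viruses seem alike. So make host rRNA depletion part of the routine, before any cDNA is made. Bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, digest the hybrids with RNase H, and finish with DNase I and beads. That normally pushes the viral share past 50%. Then verify coverage segment by segment before comparing flocks.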